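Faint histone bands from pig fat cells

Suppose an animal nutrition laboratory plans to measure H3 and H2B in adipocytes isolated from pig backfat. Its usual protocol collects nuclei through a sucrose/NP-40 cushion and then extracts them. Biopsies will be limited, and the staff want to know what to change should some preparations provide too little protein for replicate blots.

Most people would first use more fat. That spends scarce material while leaving the preparation unchanged. In abdominal subcutaneous adipocytes from women, isolating nuclei gives variable yields, whereas acid extraction of whole cells gives two- to threefold more protein, approximately two-thirds histone by staining, with essentially complete H3 and majority H2B recovery. For pig cells, this is a reason to check the alternative.

Set aside a whole-cell aliquot. Drain 9–10 mL of washed adipocytes and promptly homogenize with five Dounce strokes in 0.33 M H₂SO₄, trying one packed-cell volume initially. Remove the oil after spinning at 250 × g for 10 minutes. Mix the remaining liquid and pellet, and rotate at 4°C for 2 hours. Collect the supernatant after 60 minutes at 100,000 × g and 4°C. Add trichloroacetic acid to 25%, chill on ice overnight, repeat the fast spin, and give four ice-cold acetone washes.

Immunoblot the aliquot and extract for both histones at equal cell equivalents. Switch protocols once the extract shows adequate recovery of each.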